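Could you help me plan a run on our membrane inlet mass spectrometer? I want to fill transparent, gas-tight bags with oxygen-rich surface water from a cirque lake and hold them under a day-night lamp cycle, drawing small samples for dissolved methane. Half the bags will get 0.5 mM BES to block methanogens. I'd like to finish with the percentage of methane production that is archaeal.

Most people would subtract the BES slope from the control slope and divide by the control. But in water like yours, that dose increases net methane production in about a third of incubations, whatever instrument reads it. Methanogens are still inhibited, so matching slopes could conceal a loss and a gain that cancel. The cause of the gain is unsettled. Here is what I would do.

1. Run three bags with BES and three without, and repeat on several dates, since a lake's response changes between visits.

2. Read methane every 6–24 hours for 96 hours. A short run could catch an early dip and miss the later climb.

3. Repeat the comparison in darkened bags to see whether the effect needs light, and in 0.22 μm filtrate, where an increase would point to abiotic chemistry.

4. Above all, collect cells at the start and finish for mcrA and methanogen 16S rRNA, measuring both genes and transcripts. Expression present at the outset can be gone by day four. These markers supply no rate, but they tell you whether the slopes can plausibly be tied to methanogens.

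5. To explore other sources, add bags at 500 µmol m⁻² s⁻¹ and compare methane carbon isotopes and transcripts across treatments. Methane becomes poorer in carbon-13 when BES stimulates production. There is slender evidence that strong light does likewise, and that both raise transcripts of the pigment synthesis enzymes DPOR and COR. Light also inhibits methane oxidation, so name a candidate source only when methane, isotopes and transcripts move together against the control.

If BES steepens the slope, calculate no archaeal percentage for that run. If the slope is lower or unchanged, consult the markers first. Credit methanogens with a contribution when a drop comes with expression, and look elsewhere when production continues with markers absent throughout.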